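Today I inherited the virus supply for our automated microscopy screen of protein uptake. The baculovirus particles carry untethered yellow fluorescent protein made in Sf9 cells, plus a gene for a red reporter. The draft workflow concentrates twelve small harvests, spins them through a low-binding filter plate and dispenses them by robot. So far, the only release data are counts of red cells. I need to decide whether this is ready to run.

That plate still filters concentrated virus, so I could lose much of the yellow protein delivery while my red counts look fine. I cannot assume a low-binding membrane protects it. I will filter the dilute harvests at 0.45 µm instead, concentrate afterwards, work aseptically and culture a sample.

I will also test robot dispensing against gentle hand pipetting, using one stock at matched, non-saturating transducing doses. I will image washed cells for yellow at 4–8 hours and red at 24. Weaker yellow with equal red means the step costs cargo.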